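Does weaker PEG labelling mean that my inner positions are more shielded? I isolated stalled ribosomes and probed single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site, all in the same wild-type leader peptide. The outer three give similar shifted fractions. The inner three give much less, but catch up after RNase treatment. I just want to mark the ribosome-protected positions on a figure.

Yes, mark 20, 25 and 30 as protected and the other three as exposed. Raw labelling becomes misleading when you compare different peptide variants, because each can reach a different maximum outside the tunnel. You have scanned one peptide, so all six readings are judged against the same exposed level, and rescaling would change nothing. Recovery after RNase also supports shielding by the ribosome. Plot your shifted fractions as they are, and note in the legend that protection ends somewhere between 30 and 35 residues from the P site.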